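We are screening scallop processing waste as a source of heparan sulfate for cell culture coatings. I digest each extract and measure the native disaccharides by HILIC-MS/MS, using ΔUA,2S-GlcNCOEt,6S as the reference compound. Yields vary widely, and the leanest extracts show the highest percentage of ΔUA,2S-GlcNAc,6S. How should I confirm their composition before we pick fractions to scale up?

A fixed spike contributes the same background however little extract is present, and the analyte it most resembles is most at risk. Here that is ΔUA,2S-GlcNAc,6S, whose detection floor can exceed even the trisulfated disaccharide's. Simply repeating the runs would reproduce any false enrichment.

Inject replicate blanks holding only your reference compound, and vary its concentration to see whether that analyte's signal follows. Subtract the mean analyte-to-reference area ratio of normally spiked blanks from both sample and calibrant ratios, then recalculate composition. Mark anything indistinguishable from those blanks as not detected.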